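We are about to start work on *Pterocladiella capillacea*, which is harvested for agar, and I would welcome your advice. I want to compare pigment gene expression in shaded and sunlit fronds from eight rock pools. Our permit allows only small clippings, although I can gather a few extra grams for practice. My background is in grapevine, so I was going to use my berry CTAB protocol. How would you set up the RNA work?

Make phenol-free guanidine lysis with a silica column your first choice. The standard RNeasy Plant Mini kit does this. In *Gracilariopsis longissima* and *Gelidium vagum*, which also make agar, that approach gives better-preserved RNA and several times the amount you get from CTAB with lithium chloride. With small clippings, you can ill afford such a difference.

Your species may behave likewise, but the explanation is uncertain and red seaweeds vary, so spend the practice tissue on a check:

1. Grind it frozen into one well-mixed powder.
2. Extract three equal portions on columns and three matching portions with your CTAB protocol.
3. Treat all six with DNase.
4. Look for more than 1 µg of clean RNA and a 28S/18S ratio no lower than 1.0.

Should both qualify, prefer the one that is reliably more intact, or the simpler one if they tie. Should neither qualify, turn to the PowerPlant kit or a different CTAB formulation. If just one qualifies, use it for every clipping from all eight pools.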